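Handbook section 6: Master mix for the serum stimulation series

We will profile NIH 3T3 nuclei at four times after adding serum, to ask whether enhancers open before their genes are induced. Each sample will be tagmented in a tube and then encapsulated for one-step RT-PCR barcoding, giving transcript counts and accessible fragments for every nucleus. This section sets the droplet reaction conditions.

All amounts are final in the droplet.

1. **Use 4 mM MgCl₂.** It yields more RNA than 2 mM. On its own, however, it lowers the ATAC fraction of reads in peaks (FRiP), weakening the enhancer signal.
2. **Add 1 µM unamplifiable decoy DNA and 0.5 µM 3′-blocked oligonucleotide complementary to the Tn5 adapter before making droplets.** This is the key step. In mouse fibroblast nuclei, these bring FRiP close to its 2 mM value and preserve the RNA gain. They probably curb reactivated Tn5 and priming by free adapters, though magnesium-driven mispriming may be the real culprit. The benefit holds regardless.
3. **Reverse-transcribe for 90 minutes at 42°C.** This balances the libraries. Extra time buys RNA at the expense of FRiP.
4. **Hold Tn5 load, additive doses, primers and platform constant.** The rescue is not established when these change.
5. **Score every modification on both FRiP and RNA UMIs per nucleus.** Transcript counts cannot reveal a deteriorating ATAC library, so adopt a change only when both measures hold up.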